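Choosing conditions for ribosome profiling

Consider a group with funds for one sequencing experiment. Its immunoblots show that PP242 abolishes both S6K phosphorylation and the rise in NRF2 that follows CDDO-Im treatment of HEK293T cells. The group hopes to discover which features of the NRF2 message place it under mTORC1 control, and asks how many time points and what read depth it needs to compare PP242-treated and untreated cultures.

The design presumes an unproven dependence. PP242 can block NRF2 induction in these cells when Torin1, rapamycin and starvation do not, so profiling might merely characterize an off-target effect. Rapid NRF2 turnover does not establish a requirement for mTORC1. Because evidence is sparse and differs between laboratories, first compare all four treatments with vehicle, with and without CDDO-Im. Above all, match Torin1 to PP242 for suppression of phospho-S6K and phospho-4E-BP1. If only PP242 prevents induction, another target is probably responsible. If both do, confirm genetically before sequencing.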